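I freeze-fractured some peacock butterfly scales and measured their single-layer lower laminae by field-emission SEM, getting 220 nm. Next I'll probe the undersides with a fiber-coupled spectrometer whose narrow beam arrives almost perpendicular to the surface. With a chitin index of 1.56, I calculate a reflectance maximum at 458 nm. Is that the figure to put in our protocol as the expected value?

Write roughly 500–540 nm instead, which is your figure plus 40–80 nm. Scale laminae generally reflect that much redder than the ideal calculation says, acting as though they had 20–25 nm of additional thickness. Nobody knows why: stage tilt is far too small an effect, and correcting for metal coating increases the disagreement.

Experience varies between laboratories, so treat this range as provisional on your rig. Record spectra and fracture thicknesses from the same scales, from thin to thick, fit one wavelength offset, and confirm it on scales excluded from the fit.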